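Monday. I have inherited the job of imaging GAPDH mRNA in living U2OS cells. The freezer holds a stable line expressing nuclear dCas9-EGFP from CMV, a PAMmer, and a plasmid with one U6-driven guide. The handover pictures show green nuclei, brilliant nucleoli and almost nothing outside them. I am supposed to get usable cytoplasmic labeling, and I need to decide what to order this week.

I should build one plasmid with six copies of the guide cassette, each with its own U6 promoter, the same spacer, a scaffold and a terminator. Unloaded dCas9 gathers in nucleoli, so those pictures suggest too little guide. GAPDH's abundance cannot rescue empty protein, and a new spacer would probably leave the shortage untouched. The CMV line should serve, although I would prefer Tet-On dCas9 to reduce background. Since I am only inferring the shortage, I will compare one, three and six copies, looking for rising cytoplasmic-to-nuclear fluorescence above copy-matched non-targeting controls.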